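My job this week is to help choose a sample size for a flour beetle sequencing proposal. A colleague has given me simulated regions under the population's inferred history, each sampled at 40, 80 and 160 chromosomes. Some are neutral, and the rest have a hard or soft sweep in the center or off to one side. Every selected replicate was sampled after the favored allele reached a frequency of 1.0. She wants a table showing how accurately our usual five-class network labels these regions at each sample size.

The first thing to settle is whether the test regions contain anything that the training classes leave out. The omission I would worry about is a sweep caught midway. A network that has seen only finished sweeps can mistake a centered, unfinished hard sweep for a linked region, and the remedy is to add partial classes with their linked counterparts. Labs disagree on how general that is, so anyone with such sweeps should test it under their own demographic model.

Here, sampling always came after the allele reached 1.0. There are no unfinished sweeps to mislabel, and four more classes would describe nothing in these files. The usual network fits the job.

I will split the replicates into training and test sets, keeping all samples from one replicate on the same side. For each sample size, I will calculate our standard statistics in 11 subwindows, normalize them and train a separate network. My colleague will get three five-by-five confusion matrices and a table of accuracy by class, captioned as performance on completed sweeps.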